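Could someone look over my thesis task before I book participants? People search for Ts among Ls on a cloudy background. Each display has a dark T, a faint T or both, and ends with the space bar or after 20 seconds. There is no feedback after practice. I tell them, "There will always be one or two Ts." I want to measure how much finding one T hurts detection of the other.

Change that sentence to "You may find no Ts, one T or two Ts," and let the space bar work before any click. Remove the promise from your spoken briefing too, and include some displays with only Ls so that you mislead nobody.

Your effect, computed per person, is P(dark found alone) × P(faint found alone) − P(both found when paired). A guarantee keeps people hunting until their first find and then stops motivating them. It therefore lifts the product while hardly touching the last term. The estimate could double or triple, although that size rests on limited evidence. Don't count on experience to sort this out, because people never learn what they overlooked.

Build your single-T displays from the paired ones by turning either T into an L, and put the versions in different blocks. Then pilot, comparing total trial time for lone-T hits and misses, with timeouts entered as 20 seconds. Similar times are reassuring, whereas misses piled at the deadline suggest an inflated baseline. In the thesis, quote your instructions and list single and paired accuracy separately.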